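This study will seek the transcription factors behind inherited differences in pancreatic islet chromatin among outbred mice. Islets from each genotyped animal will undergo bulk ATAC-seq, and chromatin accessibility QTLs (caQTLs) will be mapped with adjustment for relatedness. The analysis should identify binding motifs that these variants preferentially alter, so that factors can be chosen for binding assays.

Motif disruption will be tested within each islet cell population's characteristic regions, with caQTLs and controls both limited to those regions, alongside a pooled test. Pooling alone leaves motifs undetected in inbred fly eye-antennal discs. We will determine whether that extends to outbred mouse islets.

Sets will come from an independent single-cell ATAC atlas (cisTopic, binarization 0.985). Controls will be 40,000 SNPs with association FDR above 0.95, sampled randomly across sets. Fisher's exact tests will compare the frequency of absolute Cluster-Buster score changes above 3. Correction will span all motif and set pairs, and similar motifs will form families.

To evaluate the gain, we will retain one caQTL per peak, repeat both analyses under one cutoff and control pool with controls still restricted by set, and count families exclusive to the sets. About 100 permutations of peaks among sets will provide the baseline, moving SNPs with their peaks and approximately preserving set sizes and caQTL counts.

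Extra families will advance as candidates if their number clearly exceeds that baseline. Failing that, only pooled hits will proceed to binding assays.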